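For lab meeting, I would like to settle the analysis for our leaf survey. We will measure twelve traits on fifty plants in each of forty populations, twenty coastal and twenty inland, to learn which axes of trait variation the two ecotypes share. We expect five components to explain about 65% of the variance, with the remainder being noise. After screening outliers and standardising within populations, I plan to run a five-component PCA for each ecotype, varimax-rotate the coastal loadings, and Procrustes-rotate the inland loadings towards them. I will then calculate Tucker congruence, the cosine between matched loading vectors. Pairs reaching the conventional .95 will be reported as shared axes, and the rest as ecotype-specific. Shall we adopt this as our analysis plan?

With a thousand plants per ecotype and twelve traits, sampling error in the correlations should be small. Standardising within populations removes differences in means and scales, so those will not masquerade as axes. Cutting at five components could be unstable, but the discarded eigenvalues average 0.6 against 1.56 for those retained. If the remainder really is noise, I can accept the cut.

Does Procrustes manufacture agreement? It raises congruence, but rotation within five dimensions would rarely bring unrelated twelve-trait loadings to .95. That is probably not the main trouble.

What else determines each pair's score? Varimax chooses coastal axes for simplicity, without regard to which directions are shared. Each can therefore mix shared and specific variation. Suppose the ecotypes share four directions exactly, their fifth directions are perpendicular, and all have similar strength. If varimax spreads the fifth evenly, each coastal axis is four-fifths shared in squared length, and its matched inland axis gives a congruence of .80. I would report five ecotype-specific axes when four dimensions are identical. Had varimax happened to isolate the fifth, I would get four ones and a zero. Procrustes cannot repair this, because the mixed coastal target stays fixed.

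Even spreading is the extreme case, but in this example an axis fails once just over 5% of its squared length lies in the specific direction. I am sure of that geometry, although I cannot know how badly it would affect these leaves. It threatens precisely the partial sharing that the survey is meant to detect.

So I would not adopt the plan. I would keep both PCAs and calculate principal angles between their five-dimensional subspaces, using the singular value decomposition of the cross-product of their orthonormal eigenvectors. This recovers four shared directions in my example regardless of rotation. In place of .95, I would calibrate the angles by reshuffling whole populations between ecotypes, reporting closely aligned directions as shared and those diverging beyond that baseline as differing.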